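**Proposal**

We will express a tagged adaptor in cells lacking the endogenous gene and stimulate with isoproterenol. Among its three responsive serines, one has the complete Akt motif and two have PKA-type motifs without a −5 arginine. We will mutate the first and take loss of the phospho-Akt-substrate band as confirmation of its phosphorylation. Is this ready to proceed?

**Review**

Endogenous adaptor masking the result is the obvious worry, but these cells have none. My concern is that candidates were eliminated on appearance before being tested. Filters built around typical positives lose the unusual ones. In flies, screening transposon excisions by PCR size can miss mutants that lack detectable protein, possibly through small, distant regulatory lesions.

Your filter is the complete motif, and its rejects are two phosphorylated serines. Their signal could persuade you to abandon a genuine site.

Please revise. Akt-substrate antibodies can recognise PKA-type sites despite the missing arginine, so your mutant will probably keep its band. Add the other singles and their combinations, measuring stimulated-minus-basal signal after normalising to recovered adaptor. Combine substitutions until induction reaches background, and confirm your chosen serine in parental cells with a mutant-validated, site-specific antibody.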